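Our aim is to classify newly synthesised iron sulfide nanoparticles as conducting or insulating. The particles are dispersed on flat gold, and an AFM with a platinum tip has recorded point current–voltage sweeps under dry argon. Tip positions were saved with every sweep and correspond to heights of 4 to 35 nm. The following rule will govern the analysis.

A slope alone will not count as conduction, because leakage can produce one up to about 20 nm, well beyond tunnelling distances. That reach is disputed and sometimes much smaller, so we will measure it here.

Vaterite and gold particles spanning our heights will be run under identical conditions. For all materials, we will plot zero-bias dI/dV against h = z(tip in contact) − z(substrate). We will classify only particles above the height where vaterite reaches the noise and gold stays high. Current at lower heights will be reported as unresolved from leakage.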